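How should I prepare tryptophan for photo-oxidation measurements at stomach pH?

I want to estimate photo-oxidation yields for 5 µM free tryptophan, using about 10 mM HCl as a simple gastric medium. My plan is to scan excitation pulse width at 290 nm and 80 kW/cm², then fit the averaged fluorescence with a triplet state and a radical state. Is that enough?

Change the medium first. Your two dark states only make the signal fall, yet in unbuffered acid near pH 2 it gains intensity between 0.5 and 10 µs. The gain likely reflects excited cations shedding protons. It could hide the triplet contribution and so skew the oxidation yield fitted alongside it. If plain HCl is essential, you'll need to model proton exchange using independently measured triplet rates. Since you only need gastric acidity, add 40 mM HEPES, which all but eliminates the gain, readjust to pH 2, and report yields for that medium.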